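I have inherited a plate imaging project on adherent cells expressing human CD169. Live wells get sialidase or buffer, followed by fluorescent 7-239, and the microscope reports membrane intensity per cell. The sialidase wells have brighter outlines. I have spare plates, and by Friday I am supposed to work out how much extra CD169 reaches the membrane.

Before I call this trafficking, I should ask what the antibody could reach. Neighboring sialic acids can hide CD169 even from a nanomolar binder like 7-239, so I would expect brighter outlines with no delivery at all.

I'll stain separate wells with 7D2, which is much less sensitive to masking although it too blocks ligand. For each clone, I'll subtract background and divide sialidase intensity by buffer intensity. If only 7-239 climbs appreciably, I'll report improved access. The supporting evidence is narrow and comes from cytometry, so I'll check abundance by surface biotinylation and immunoblotting.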